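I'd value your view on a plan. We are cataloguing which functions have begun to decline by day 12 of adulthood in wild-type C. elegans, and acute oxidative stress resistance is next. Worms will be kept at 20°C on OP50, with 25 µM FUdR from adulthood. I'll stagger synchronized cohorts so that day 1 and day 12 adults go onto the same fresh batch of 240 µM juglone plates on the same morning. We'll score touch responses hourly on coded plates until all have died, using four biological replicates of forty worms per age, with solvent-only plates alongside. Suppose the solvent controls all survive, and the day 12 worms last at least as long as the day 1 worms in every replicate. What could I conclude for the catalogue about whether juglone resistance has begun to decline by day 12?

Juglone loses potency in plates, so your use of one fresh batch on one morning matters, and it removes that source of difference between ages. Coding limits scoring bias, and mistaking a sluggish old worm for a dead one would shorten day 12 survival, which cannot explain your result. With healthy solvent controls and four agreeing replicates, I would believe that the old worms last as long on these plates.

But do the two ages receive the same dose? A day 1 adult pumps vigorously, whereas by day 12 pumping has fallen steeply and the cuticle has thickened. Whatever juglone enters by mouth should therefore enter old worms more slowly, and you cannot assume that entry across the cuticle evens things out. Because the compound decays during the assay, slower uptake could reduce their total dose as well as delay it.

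How much that matters for juglone is untested, so survival here describes the whole animal and cannot isolate its defenses. And if both uptake and defenses change with age, why should their balance be best on day 1? Should survival improve first and worsen later, day 12 could match day 1 despite a considerable fall from the peak. Even equal internal doses at your two ages would not reveal that.

Your design cannot tell us whether such a peak exists, but a small amount of experimental evidence suggests that juglone resistance can be highest around day 3, with day 1 adults faring worse than old ones. Results on early rises are mixed across labs, so your own time course must decide.

I would mark the entry unresolved, since your result would not rule out decline. Test days 1, 3, 5, 8 and 12 together on one plate batch, and judge day 12 against whichever age survives longest. Run the same ages at 37°C as well, because heat needs no uptake. If old worms match or outlast day 1 worms only on juglone, list that ranking as specific to the assay, without assigning it a mechanism.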